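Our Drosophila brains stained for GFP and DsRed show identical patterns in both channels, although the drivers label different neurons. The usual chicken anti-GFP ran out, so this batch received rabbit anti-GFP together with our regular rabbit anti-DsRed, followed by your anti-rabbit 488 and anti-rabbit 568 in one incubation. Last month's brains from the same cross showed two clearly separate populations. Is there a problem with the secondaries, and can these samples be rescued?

The secondaries are almost certainly fine. Both primaries were raised in rabbit, so anti-rabbit 488 and anti-rabbit 568 each bound both of them, and each channel shows the two populations combined. Last month's stain worked because the chicken and rabbit primaries could be told apart.

These brains can't reliably be restored to a clean two-color stain. Stripping whole mounts tends to be incomplete and damaging, and any surviving native fluorescence is hidden under dyes of the same colors. They still show the combined pattern, but they can't tell you about overlap. If they're irreplaceable, try restaining one with chicken or mouse anti-GFP and a highly cross-adsorbed 647 secondary. Provided enough epitopes remain free, far-red will identify the GFP neurons, and those lacking it are presumably DsRed neurons. You still couldn't identify cells expressing both.

Otherwise, I'd dissect a new batch and borrow or reorder chicken anti-GFP, typically used at 1:1000, with anti-chicken 488. Keep your rabbit anti-DsRed and anti-rabbit 568 as before. Mouse anti-GFP also works, unless you're counterstaining with a mouse antibody such as nc82, and a dye-conjugated GFP nanobody avoids the host problem entirely.

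If you need to go ahead with what's on the shelf, stain only for DsRed and image native GFP. With a reasonably strong driver, it usually survives about 20 minutes in 4% PFA, as long as you avoid methanol and keep the brains dark. For weak GFP, you can use a directly conjugated rabbit anti-GFP, but order matters: finish the DsRed primary and secondary, wash, block free secondary binding sites with 5% normal rabbit serum, and add the conjugate last. Simply applying your two unconjugated rabbit primaries in sequence will still give cross-labeling.

In the next run, include a few brains with each primary left out in turn but both secondaries present. Each omission should remove that population's stain, leaving only its native fluorescence.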